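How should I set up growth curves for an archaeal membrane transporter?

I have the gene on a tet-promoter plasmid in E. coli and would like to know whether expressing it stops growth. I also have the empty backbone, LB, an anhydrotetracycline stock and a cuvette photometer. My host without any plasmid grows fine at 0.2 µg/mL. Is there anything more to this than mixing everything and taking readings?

Wait until OD600 0.5 before adding inducer. Given at the start, it can slow cells with just the backbone, making a harmful transporter look no worse than the control. Your plasmid-free test cannot rule that out.

At 0.5, halve three independent cultures of each plasmid strain, adding your dose to one half and solvent to the other. Count doublings over two hours as log2(end OD / induction OD), and ask whether induction costs the transporter strain more doublings than the backbone strain. This timing may not suit every host, so check that the backbone's curves stay together.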